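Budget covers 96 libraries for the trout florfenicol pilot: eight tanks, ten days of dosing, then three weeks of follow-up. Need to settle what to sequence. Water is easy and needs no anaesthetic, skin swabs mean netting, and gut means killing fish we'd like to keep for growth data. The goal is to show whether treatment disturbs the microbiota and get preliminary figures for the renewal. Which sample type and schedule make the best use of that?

I'd make skin swabs the main sample, because they measure the fish's own microbiota without sacrificing growth data. With four treated and four control tanks, swab three fish per tank just before dosing, on day 10 and on day 31. That uses 72 libraries and covers baseline, disturbance and recovery. Spend 16 more on water from each tank at baseline and on day 10, and the last eight on swab, filter and extraction blanks and two mocks.

Swab during weighing to limit netting, always on the same patch of flank before other handling, and treat controls identically. Collect weekly water too, and freeze it at −80 °C for later funding. Day 10 is water's best chance of showing an effect, since after low doses it can resemble controls within a week while skin stays altered. Therapeutic doses or recirculation may prolong the signal, which the frozen filters would let you check.

If the drug is given in feed, the gut may respond most, so also bank faeces, and take gut samples if any fish are killed at the end. If a recovery curve matters more than variation between fish, pool swabs within each tank and sequence skin and water on days 0, 5, 10, 17 and 31, using 80 libraries. I'd only rely on water if netting is ruled out, and wouldn't read its recovery as the fish's.

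Analyse with tank as the replicate. Four against four gives a smallest PERMANOVA p of about 0.03 at any one date, so build the renewal figures around effect sizes and each tank's change from baseline.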